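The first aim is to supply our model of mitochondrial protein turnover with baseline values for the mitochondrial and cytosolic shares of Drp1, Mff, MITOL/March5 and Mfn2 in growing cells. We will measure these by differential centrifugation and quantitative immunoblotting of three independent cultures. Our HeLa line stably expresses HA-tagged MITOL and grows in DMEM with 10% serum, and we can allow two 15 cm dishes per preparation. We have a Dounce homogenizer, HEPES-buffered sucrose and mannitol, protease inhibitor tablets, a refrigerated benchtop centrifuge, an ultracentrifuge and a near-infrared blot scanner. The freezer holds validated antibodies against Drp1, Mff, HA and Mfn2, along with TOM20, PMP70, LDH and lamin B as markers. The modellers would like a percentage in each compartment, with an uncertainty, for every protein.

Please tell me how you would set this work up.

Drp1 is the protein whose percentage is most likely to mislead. It binds reversibly and may fall off on dilution. Would we notice, though, if one of the anchored proteins also moved after lysis? Markers follow organelles, so they would miss a protein leaving alone. Tagged MITOL can in fact turn up substantially in HeLa supernatants while looking mitochondrial in intact cells. That has been observed experimentally for the protein, though the data are sparse, and its structure would never predict it. Continued extraction by the ATPase p97 is a suggested, unproven cause.

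I would Dounce each culture in cold sucrose and mannitol buffer with inhibitors, clear nuclei, and spin at 3,000 g and then 100,000 g. Blot equal cell equivalents of input and fractions with your markers, reporting mean shares and standard deviations. Hold part of each homogenate for an hour to see whether soluble MITOL or Drp1 increases, and image HA against TOM20 in fixed cells. If a soluble share grows on standing or conflicts with the images, give it to the modellers only as an upper limit.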